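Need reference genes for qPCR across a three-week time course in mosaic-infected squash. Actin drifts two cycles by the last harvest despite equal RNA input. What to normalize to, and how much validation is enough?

Normalize to the geometric mean of two or three genes shown to be stable in your own samples. I'd screen PP2A, EF1 alpha, the clathrin adaptor subunit CAC, SAND, TIP41 and UFP, using published Cucurbita primers where available. Drop actin, and avoid GAPDH, which often responds to viruses, and 18S, which is too abundant.

First check whether the drift is specific to actin. If every candidate comes up about two cycles late in the same samples, suspect degraded RNA, inhibitors from older leaves, or a smaller share of host mRNA in the total. Check integrity on a gel and run a tenfold cDNA dilution, which should add about 3.3 cycles. A smaller shift suggests inhibition.

This much validation is enough:

- Test mock and infected plants at early, middle and final harvests, with three or four biological replicates, making 18 to 24 samples. Keep each gene on one plate.
- Confirm a single melt peak, 90 to 110 percent efficiency over a five-point dilution series, and clean no-template and no-RT controls after DNase treatment.
- Rank the genes with geNorm and NormFinder. Aim for M below 0.5, accepting up to 1 for heterogeneous tissue. Two genes suffice if V2/3 is below about 0.15.
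- Plot raw Cq by treatment and day, since genes drifting together can still rank well. Look for group means within about a cycle and no consistent infection effect.

If nothing holds across all three weeks, compare infected with mock within each harvest, using references unaffected by infection at that date. If you need the trajectory itself and host mRNA is falling overall, report copies per nanogram of fluorometrically measured RNA, with a foreign RNA spike to check reverse transcription.

Sample leaves of the same developmental stage throughout, and pool several punches per leaf, because dark green islands carry much less virus than the yellow areas. Running a coat protein assay alongside will help explain outliers.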